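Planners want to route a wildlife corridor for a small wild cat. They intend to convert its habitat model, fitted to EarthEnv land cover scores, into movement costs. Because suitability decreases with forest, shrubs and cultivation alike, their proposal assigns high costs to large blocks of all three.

Those costs depend on how the scores arise. Imagine, for simplicity, three equally weighted maps labelling one uniform forest as forest, shrubs and cultivation. Merging gives each class a third, exactly as a true mosaic would. Cats living there would seem to avoid all three classes.

Agreement on one label would instead produce one high score. So map C = max(p1, ..., pK) over all land class scores, omitting open water, and compare suitable and occupied sites with the background. If their C is lower, withhold those costs until independent imagery or fieldwork shows what grows there.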